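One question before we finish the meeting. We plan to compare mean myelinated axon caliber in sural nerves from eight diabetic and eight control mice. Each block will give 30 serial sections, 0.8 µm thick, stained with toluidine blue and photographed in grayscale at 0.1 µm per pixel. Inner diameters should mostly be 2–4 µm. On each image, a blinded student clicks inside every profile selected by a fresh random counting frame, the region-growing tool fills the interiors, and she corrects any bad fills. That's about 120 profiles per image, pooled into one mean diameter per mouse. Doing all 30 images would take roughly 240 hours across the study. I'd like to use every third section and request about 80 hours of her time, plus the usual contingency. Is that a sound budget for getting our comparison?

Your full estimate works out to half an hour for each of 480 images, so 160 images take 80 hours, provided that skipping sections doesn't make each one harder. It could if the tool carried outlines from one section to the next, as in serial reconstruction, where wider gaps mean more corrections. But your student seeds every profile afresh and the fill works within a single image, so the time per image should hold.

Would you lose information that matters? The whole series spans only 24 µm, much less than a typical internode, so neighboring sections show essentially the same axons. Ten fresh frames give about 1,200 measurements per mouse and should cover the nerve well. Some axons will recur, but that doesn't inflate your sample size, because each mouse contributes one mean and the comparison remains eight against eight. Variation between animals will probably dominate, and the other twenty sections would do almost nothing to reduce it. You might manage with fewer than ten, though fresh frames do bring in new axons and even out regional differences, so ten is a comfortable allowance.

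The imaging also suits the method. Interiors of 2 to 4 µm are 20 to 40 pixels across and well resolved by light microscopy. Pale axoplasm inside dark myelin gives region growing the boundary it needs, and grayscale preserves that contrast. Diabetic nerves might have more irregular profiles, but manual correction is already part of the work, and taking every third section doesn't change the proportion needing it.

Yes, the budget is sound. Use every third section and request 80 hours plus the usual contingency. I am confident that this will give you practically the same comparison as measuring all 30.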